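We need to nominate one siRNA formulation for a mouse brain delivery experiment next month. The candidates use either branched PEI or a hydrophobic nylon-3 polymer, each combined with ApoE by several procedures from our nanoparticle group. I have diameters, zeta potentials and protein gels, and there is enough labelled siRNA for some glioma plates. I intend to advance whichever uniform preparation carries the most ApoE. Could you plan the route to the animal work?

Make the nomination from cell data, because your ranking could select an inactive formulation. Polysorbate 80 pretreatment, standard for solid nanoparticles, can give polyplexes a stronger ApoE band and respectable physical properties while eliminating nearly all uptake.

1. Set aside candidates made with polysorbate.
2. Prepare both polymers' complexes afresh in 10 mM HEPES, pH 7.2, allowing 30 minutes. Incubate them with ApoE alone, initially at 12.5 µg/mL, for one hour at room temperature.
3. Measure 24-hour uptake by flow cytometry with trypan blue quenching, against volume-matched uncoated complexes and free siRNA.
4. Confirm the leader by knockdown. The nylon-3 is likelier to profit from ApoE, whereas PEI may gain little and silence poorly.
5. Run a biodistribution pilot with coated and uncoated arms, collecting brain, lung, liver and spleen.

Hold off on the full experiment until that pilot is read. Better uptake in culture may bring no extra brain delivery, with material collecting in those other organs. Adsorbed ApoE may detach in blood, and covalent attachment is a sensible but untested fallback.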